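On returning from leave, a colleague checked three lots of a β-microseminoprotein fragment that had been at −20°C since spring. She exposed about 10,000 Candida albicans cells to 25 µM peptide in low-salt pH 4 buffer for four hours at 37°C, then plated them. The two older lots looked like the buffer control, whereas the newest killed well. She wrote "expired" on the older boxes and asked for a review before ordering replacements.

Calling those lots expired could waste two usable batches. Calcium binds this peptide and suppresses killing, and leaving it out of the buffer does not strip off any already bound. The active lot validates her assay but says nothing about inhibition in the other vials.

She should repeat the run with four replicated conditions at matched volume and pH: buffer, 25 µM EDTA, 25 µM peptide, and peptide premixed with EDTA at 25 µM each. The active lot with EDTA serves as the positive control. Percent killing is 100 × (1 − treated count / control count). Peptide alone is scored against buffer, and the mixture against EDTA alone, so that chelator toxicity is not credited to the peptide.

A lot that now performs like fresh material should be relabeled "needs EDTA." Disposal is justified only after repeated failure, including at 50 µM EDTA with its own control, while the positive control kills and EDTA alone does not. Trace calcium is the inferred cause of storage losses, and recovery may be incomplete, so each lot needs its own test.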